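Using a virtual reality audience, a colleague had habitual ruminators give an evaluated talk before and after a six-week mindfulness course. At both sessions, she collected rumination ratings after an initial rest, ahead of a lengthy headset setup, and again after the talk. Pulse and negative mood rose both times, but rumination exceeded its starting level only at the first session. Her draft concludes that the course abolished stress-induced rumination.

Repetition alone could produce this pattern. Reliable rumination increases over an early baseline can nearly disappear at a second exposure while pulse and mood keep responding. Scores may also have fallen during setup, so even finishing below baseline would establish neither failure nor reversal.

She should withdraw the claim. Next time, she should add a rating immediately before each talk and examine change from both baselines, session by session. Testing the course calls for randomized groups with one talk each. Evidence for virtual audiences is thin, so any repeated version needs piloting.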